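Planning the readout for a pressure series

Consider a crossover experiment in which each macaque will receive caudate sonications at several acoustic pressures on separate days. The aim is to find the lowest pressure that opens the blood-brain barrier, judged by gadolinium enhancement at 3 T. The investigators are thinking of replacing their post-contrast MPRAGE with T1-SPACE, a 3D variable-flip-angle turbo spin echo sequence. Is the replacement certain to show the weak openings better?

The customary readout, MPRAGE alone, can miss openings in macaque deep gray matter and so overstate the pressure needed. Such openings can stand out on SPACE, but the answer is no: improvement is not certain. Support comes from limited visual comparison, and laboratories get different results.

Run SPACE (TR 700 ms, TE 6.4 ms) beside MPRAGE for two to four sessions, alternating their order at equal resolution and similar duration. Judge target-versus-mirror contrast-to-noise, blinded outlines and false foci in the untreated caudate. Make the replacement only if SPACE wins whichever runs first.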